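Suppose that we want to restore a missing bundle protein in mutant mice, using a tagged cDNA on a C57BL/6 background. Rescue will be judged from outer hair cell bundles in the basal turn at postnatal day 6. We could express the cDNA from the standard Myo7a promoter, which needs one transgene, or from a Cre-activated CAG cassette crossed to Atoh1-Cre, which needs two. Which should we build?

The simpler design trusts one tool to reach an entire class of cells, although only one subgroup will be scored. Tools often cover subgroups unevenly, and cells that are missed carry on as before, so the treatment looks ineffective. Small tracer injections in developing mouse cortex, for example, miss the earliest-born neurons, which are then wrongly classed as lacking a projection to lower brain regions.

Here the missed subgroup is the very one under the microscope. Its bundles would remain defective, and a working cDNA could be rejected.

Although MYO7A antibodies stain every hair cell, the standard promoter follows only the canonical isoform. It is strong in inner hair cells, weak in apical outer hair cells and essentially off in basal ones, which probably make their MYO7A from another start site. Build the second design, placing CAG, a loxP-flanked stop cassette, the cDNA and polyA in that order. Before judging rescue, stain for the tag at day 6 and score inner and outer hair cells separately in all three turns. Keep imaging settings identical, and record both the fraction positive and tag intensity divided by MYO6 intensity.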